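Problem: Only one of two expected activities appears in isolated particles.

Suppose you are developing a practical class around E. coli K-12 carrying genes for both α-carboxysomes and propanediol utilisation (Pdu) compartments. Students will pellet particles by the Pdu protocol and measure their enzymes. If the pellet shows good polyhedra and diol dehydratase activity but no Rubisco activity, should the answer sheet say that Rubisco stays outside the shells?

That pellet cannot support the answer. In Salmonella LT2 making both compartments, each standard purification gives its own enzyme's activity and none detectable from the other, even though both give convincing polyhedra with carboxysome shell proteins.

Grow a fresh culture and halve it before breaking the cells. Repeat your Pdu protocol on one half. Give the other the complete, unmodified carboxysome protocol, from sonication with 10% CelLytic B to collection of the 40% fraction of a 10–50% sucrose gradient. Then measure both enzymes in each product at equal protein. Rubisco activity concentrated in the gradient fraction means that the class protocol under-reports it.

Is this certain to work? In LT2, you can rely on the pair of procedures to recover both activities. The same selectivity is not established for E. coli, so recovery there is something to try, with the four assays as your check. The reasoning holds in either host: failure to recover Rubisco by a Pdu protocol does not show that it is unencapsulated. Make both preparations before writing the answer sheet.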